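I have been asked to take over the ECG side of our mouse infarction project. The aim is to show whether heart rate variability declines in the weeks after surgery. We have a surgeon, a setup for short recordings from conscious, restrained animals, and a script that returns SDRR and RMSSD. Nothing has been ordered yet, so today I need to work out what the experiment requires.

My reflex would be to use C57BL/6, but that invites a false negative. Under restraint their variability is already near the bottom of its range, and an infarct can hardly push it lower.

What I need is a high starting value. C57BL/6 × 129 F1 hybrids should give me triple or quadruple the baseline, with perhaps 60–80% disappearing after infarction. I should expect only about half to survive, which means two females or 2.5 males per infarcted mouse I hope to analyse.

Can I trust that here? The picture across labs is inconsistent, so I'll check before booking surgery. I'll acclimatise hybrids and a few C57BL/6, record for ten minutes, and look for a severalfold separation. If it is autonomic, it should vanish ten minutes after intraperitoneal atropine (0.5 mg/kg) and propranolol (1 mg/kg).

If both checks pass, I'll use the pilot variance and a deliberately smaller effect to set numbers, then follow infarcts and shams on days 3, 7, 14 and 28.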